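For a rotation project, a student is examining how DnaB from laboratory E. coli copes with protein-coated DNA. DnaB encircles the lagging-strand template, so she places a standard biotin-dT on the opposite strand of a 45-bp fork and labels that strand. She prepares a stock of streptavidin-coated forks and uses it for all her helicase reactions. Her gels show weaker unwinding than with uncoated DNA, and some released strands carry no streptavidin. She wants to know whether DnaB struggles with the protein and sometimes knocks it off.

**Question 1. Why can she draw neither conclusion yet?**

Her forks carried streptavidin before DnaB arrived, so fewer helicases may have loaded. With the eukaryotic helicase CMG, pre-coating a short fork can roughly halve the product even though the loaded enzyme passes the protein. Whether DnaB shares this sensitivity needs testing. The bare strands are also ambiguous, since streptavidin leaves standard biotin-dT in a duplex without help. It stays on single strands, so a stability test on the oligonucleotide alone would falsely reassure her.

**Question 2. How should she rebuild the experiment?**

She should first incubate coated duplex forks with free biotin and no enzyme, for the reaction's duration and at its temperature. Traptavidin or a PEG4 spacer should improve retention, and substantial loss means changing the attachment again.

The decisive change is to bind DnaB to bare forks, using a nucleotide condition that she has confirmed permits loading without unwinding. Next she adds excess traptavidin, starting with 5–10 minutes and checking saturation by gel shift. She then starts unwinding with ATP plus excess biotin, under her usual DnaB conditions. Finally, she quenches with buffer containing 0.5% SDS, 20 mM EDTA and micromolar single-stranded competitor, and runs a native gel without heating. Pre-coated and uncoated forks go through the assay alongside.

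**Question 3. How should she read the new gel?**

If only pre-coated forks unwind poorly, the defect lies in loading. Released strands that retain traptavidin support bypass, provided that the shifted fraction is equal with and without free biotin, which excludes binding after release. An obstacle on the encircled strand serves as the control for blockage. If both orders inhibit, she should take single-turnover time points and check whether the protein makes the duplex harder to melt before blaming its bulk.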